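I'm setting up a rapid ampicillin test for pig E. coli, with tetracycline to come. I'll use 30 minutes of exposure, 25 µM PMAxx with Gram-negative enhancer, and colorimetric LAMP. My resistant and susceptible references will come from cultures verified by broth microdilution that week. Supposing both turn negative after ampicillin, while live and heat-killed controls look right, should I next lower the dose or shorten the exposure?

Most people would suspect that the reference had lost its resistance, but your fresh verification covers that.

Before changing either setting, notice that the treatment has two routes to your reading: through the property you want, and through the process that detects it. The final number cannot tell them apart. In Raman microscopy of liquid crystals, an electric field turns the molecules but also distorts the focus, so an optical change gets credited to molecular movement.

For you, the property is survival and the detection process is dye penetration. Extra penetration would block amplification from living cells and suggest that your dose kills the resistant strain. Weakening the exposure might then cost you the response of the susceptible one.

Try omitting the enhancer first. After ampicillin it can make resistant E. coli look fully susceptible. Sublethal wall stress is a plausible but untested explanation, and because unexposed cells tolerate enhancer, live and heat-killed controls still pass.

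Use 16 µg/mL ampicillin for 30 minutes, and split both references among no dye, dye alone and dye plus 1× enhancer. Dye alone should leave the resistant strain near the live signal and the susceptible strain negative, though few strains have been tried. Make the choice afresh for 8 µg/mL tetracycline, where you should expect to need enhancer, and keep both drug-exposed references in every run.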